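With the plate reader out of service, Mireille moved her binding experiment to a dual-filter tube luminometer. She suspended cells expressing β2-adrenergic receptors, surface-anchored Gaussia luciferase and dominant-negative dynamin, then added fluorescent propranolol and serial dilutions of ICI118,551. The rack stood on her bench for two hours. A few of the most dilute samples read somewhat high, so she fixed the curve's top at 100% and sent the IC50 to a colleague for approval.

The high samples are the reason to repeat this experiment. Bystander BRET reflects how many receptors sit at the surface as well as what fraction carry tracer, in tubes just as in plates. Mireille's dynamin construct blocks endocytosis but leaves delivery to the surface possible. At room temperature, low concentrations of this inverse agonist lift the signal above tracer alone, perhaps by bringing out more receptor. Fixing the plateau conceals that rise and leaves the IC50 unreliable.

She should stand the rack in ice for the full two hours, using 300 nM BODIPY FL-propranolol and including tracer-free, tracer-only and saturating-competitor tubes. Each tube should stay cold until she adds 5 µM native coelenterazine and reads the 530/480 nm ratio, without washing. After subtracting the tracer-free ratio and normalizing to tracer alone, she can fit one site if the decline is monotonic.

The mechanism is untested, so a parallel rack at room temperature is worthwhile. A rise that vanishes in the cold suggests a cellular response. One that persists calls for an optical interference check in cells without transfected receptor.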